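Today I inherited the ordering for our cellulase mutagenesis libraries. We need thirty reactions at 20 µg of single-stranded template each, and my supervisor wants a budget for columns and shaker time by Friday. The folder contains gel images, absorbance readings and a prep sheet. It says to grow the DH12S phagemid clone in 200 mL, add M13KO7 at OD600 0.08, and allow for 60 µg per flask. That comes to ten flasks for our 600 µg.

Before I price ten flasks, I should question that allowance. At 0.08 there are few cells to infect, and with this pairing the initially infected population sets the harvest. Waiting until 0.6 should give me several times more. Extra phage won't substitute for missing cells, and splitting an infected culture into fresh medium could leave me with nothing.

I'll grow each 200 mL in its own 2 L baffled flask to 0.6. For MOI 3, I need 3 × 0.6 × 8 × 10⁸ × 200, roughly 3 × 10¹¹ pfu. I'll leave it still for half an hour, shake for an hour and a half, add kanamycin to 75 µg/mL, and continue overnight at that volume.

Good flasks can top 300 µg, so I'll provisionally budget for three, with three high-capacity anion-exchange midi columns whose ratings I still need to check.

Not every lab sees this effect. Before Friday, I'll infect small cultures at both densities with the same MOI and compare their digested particles on a gel.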